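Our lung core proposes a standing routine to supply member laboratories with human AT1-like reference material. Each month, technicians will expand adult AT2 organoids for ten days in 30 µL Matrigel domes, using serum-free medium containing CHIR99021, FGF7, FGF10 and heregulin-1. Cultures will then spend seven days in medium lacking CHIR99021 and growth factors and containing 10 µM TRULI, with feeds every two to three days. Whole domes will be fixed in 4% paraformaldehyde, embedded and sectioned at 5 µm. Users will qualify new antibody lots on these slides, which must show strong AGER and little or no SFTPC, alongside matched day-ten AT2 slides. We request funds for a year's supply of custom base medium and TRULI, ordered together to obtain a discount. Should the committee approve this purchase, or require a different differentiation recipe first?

We should judge the recipe by what the slides must do, which is show strong AGER and little SFTPC beside an AT2 control. Removing CHIR99021 and the growth factors withdraws the signals that maintain AT2 cells. TRULI inhibits the LATS kinases, allowing YAP and TAZ to enter the nucleus and drive the AT1 programme. Both changes push in the right direction, and 10 µM for a week is a reasonable exposure.

Might we need serum, stretch or a flat surface? Those can encourage differentiation or spreading, but direct YAP activation supplies much of the signal we would want from them. The cells may remain less thin and less mature than native AT1 cells, and some may retain transitional markers. That would matter for studying AT1 physiology, but it does not prevent them from serving as an AGER-positive reference.

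Could the domes retain expansion factors or exclude the drug? A 30 µL dome is small and permeable, so repeated feeds should clear the former and deliver the latter. Seven days also allows substantial turnover of proSFTPC, and the specification tolerates a little residual staining. Paraformaldehyde fixation and 5 µm sections are routine for both markers, with the matched slides controlling for processing.

The remaining concern is that we are using cells to judge antibodies while assuming that the cells have differentiated. If a donor's culture responded poorly, a user could reject a good AGER lot or accept a cross-reactive SFTPC result without understanding why. Nothing here suggests that this will happen, and switching recipes would not remove the possibility. Staining one slide pair with antibodies already known to work would reveal it directly.

Finally, buying for a year need not mean using degraded reagents. TRULI stores well as a powder or in frozen aliquots, and the base medium can be ordered to an ordinary shelf-life specification.

The committee should approve the purchase with the recipe unchanged, releasing each monthly batch after one slide pair has passed with previously qualified AGER and SFTPC antibodies. We can be confident that this approach suits the purpose, even though staining intensity may vary between donors.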